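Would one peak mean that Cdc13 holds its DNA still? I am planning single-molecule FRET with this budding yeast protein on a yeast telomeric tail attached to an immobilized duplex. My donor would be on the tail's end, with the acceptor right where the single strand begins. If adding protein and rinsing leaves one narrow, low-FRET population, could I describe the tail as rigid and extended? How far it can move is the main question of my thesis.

A histogram records where molecules spend most of their time, so short excursions barely register. Human POT1 on a four-repeat telomeric overhang gives a steady low peak while more than half the molecules fluctuate. In that complex, shifting the acceptor from the junction to 4.5 base pairs inside the duplex roughly doubles the largest upward swings. Neither result can be assumed for Cdc13, but if it behaves similarly, you would call a moving tail rigid.

Start with your current DNA. After rinsing, examine a few hundred separate traces, initially at 100 ms per frame, for one dye brightening as the other dims.

If they fluctuate, compare with bare DNA, titrate Cdc13, and add ten-fold excess competitor DNA for 30 minutes. Concentration-independent fluctuations with a lasting bound signal mean a mobile complex. Then compare junction and inner acceptors, each against its own bound baseline.

If they are quiet, first try one acceptor four to five base pairs inside. Should swings appear, adopt that construct and run the same controls. Otherwise, write that you detected no motion with those labels at your time resolution.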